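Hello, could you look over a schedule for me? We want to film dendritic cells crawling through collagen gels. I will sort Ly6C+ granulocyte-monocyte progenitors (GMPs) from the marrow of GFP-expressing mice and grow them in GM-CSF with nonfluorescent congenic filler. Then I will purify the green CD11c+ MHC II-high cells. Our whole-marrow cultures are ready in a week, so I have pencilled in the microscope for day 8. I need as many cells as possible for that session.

Your starting cells are Ly6C+ GMPs, and that moves the microscope booking by one to two weeks. A one-week protocol mainly captures dendritic cells from monocyte-dendritic cell progenitors. GMP-derived ones peak after the second week, so a couple of extra days will not suffice. Plan a 21-day culture, renew half the GM-CSF medium every three to four days, and reserve days 16–21. Expect mainly CD32b-positive dendritic cells. The window comes from just one laboratory, so confirm it beforehand by counting green dendritic cells per well on days 7, 14, 17 and 21.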